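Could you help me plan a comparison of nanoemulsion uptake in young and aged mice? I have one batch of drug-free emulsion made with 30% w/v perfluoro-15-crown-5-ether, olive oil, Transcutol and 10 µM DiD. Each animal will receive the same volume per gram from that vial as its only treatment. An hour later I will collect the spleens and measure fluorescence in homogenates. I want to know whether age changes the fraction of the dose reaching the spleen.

Your DiD emulsion suits this comparison. Unequal brightness becomes a concern when curcumin-loaded droplets are compared with drug-free ones, because limited evidence shows that the loaded DiD emulsion can be dimmer. All your mice receive the same drug-free material from one vial, so both ages start with equally bright droplets. An ordinary distribution protocol will do.

1. Keep the vial cold and dark, and mix it gently before drawing each dose. Reserve some emulsion for standards.

2. Weigh each mouse and record the volume injected. Alternate young and aged animals, staggering the injections so that every spleen is collected at one hour.

3. Collect spleens from uninjected mice of both ages to supply background readings and tissue for the standards.

4. Perfuse all animals in the same way to remove circulating droplets. Weigh each spleen and homogenize it in a fixed volume of buffer per gram, protected from light.

5. Add known volumes of the reserved emulsion to control homogenates to make standard curves covering the expected signals.

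6. Read samples and standards together in replicate wells, with fixed settings suitable for DiD, which absorbs near 644 nm and emits near 665 nm. Dilute any sample above the linear range with control homogenate.

7. Subtract background and convert each reading to the volume of emulsion in the whole spleen, allowing for dilution and the fraction sampled. Percent of dose equals 100 times that volume divided by the volume injected.

8. Report the result per organ and per gram, because spleen size can change with age. Treat each mouse as one observation, and give the difference between ages with a confidence interval.

Go ahead with the batch you have, and compare the two groups directly.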